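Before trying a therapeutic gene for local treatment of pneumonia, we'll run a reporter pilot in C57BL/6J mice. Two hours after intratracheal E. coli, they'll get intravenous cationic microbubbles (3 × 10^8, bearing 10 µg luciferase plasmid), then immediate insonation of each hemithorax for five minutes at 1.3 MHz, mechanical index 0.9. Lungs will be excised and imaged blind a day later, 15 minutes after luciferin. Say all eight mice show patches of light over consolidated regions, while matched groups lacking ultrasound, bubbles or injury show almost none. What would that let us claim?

The interpretation starts with where the sound can travel. Aerated lung reflects almost all ultrasound at the pleura, whereas fluid-filled lung admits it. Circulating bubbles should therefore cavitate and deliver plasmid mainly in flooded regions, even when the whole chest is insonated. Patches over consolidation, dependent on ultrasound, bubbles and injury together, fit that mechanism.

One possible distortion is that inflamed tissue receives more luciferin or transmits light differently. To explain the result, this would have to conceal substantial expression in healthy lung. Luciferin reaches normal lung readily, however, and an excised mouse lung is thin enough for its light to be detected. Blood in consolidated tissue would tend to dim the signal. The nearly dark infected controls also exclude inflammatory glow or leak-driven plasmid uptake as the main source.

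A second possibility is that the treatment creates the lesions it appears to target. A mechanical index of 0.9 with microbubbles can rupture capillaries, and consolidation seen a day later need not all have existed at insonation. Yet if the procedure alone produced damaged, transfected patches, uninfected treated mice should also light up. Some aggravation of infected regions remains possible, which matters for safety but does not undo the evidence of delivery. Histology against the infected, no-ultrasound group would assess it.

The result would support the claim that ultrasound with plasmid-bearing microbubbles produces reporter expression at one day, preferentially in injured lung regions, when given early in this E. coli model. That is a sound basis for trying the therapeutic gene. It would not yet establish which cells express it, how long expression lasts, whether other organs are spared, or whether delivery is safe, therapeutically sufficient or effective in established pneumonia.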